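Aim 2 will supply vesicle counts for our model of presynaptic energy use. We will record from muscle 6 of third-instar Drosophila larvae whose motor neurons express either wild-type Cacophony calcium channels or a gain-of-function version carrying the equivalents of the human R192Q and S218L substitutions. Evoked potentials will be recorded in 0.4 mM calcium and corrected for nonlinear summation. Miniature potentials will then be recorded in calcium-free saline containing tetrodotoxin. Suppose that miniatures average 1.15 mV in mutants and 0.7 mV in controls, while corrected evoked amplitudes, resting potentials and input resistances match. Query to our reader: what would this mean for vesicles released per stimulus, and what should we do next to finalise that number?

If we divide equal evoked amplitudes by these miniature means, the mutants release 0.7/1.15 as many vesicles as controls, about 39% fewer. That could be homeostatic compensation for larger quanta. But the division assumes that the average spontaneous event is one vesicle, of the same size as those released by a stimulus, in both genotypes.

We can set aside passive muscle properties, since resting potentials and input resistances match. Errors in the summation correction should affect equal responses about equally. Changing saline between the two measurements could bias both absolute counts, but is a less obvious source of a 64% genotype difference. Tetrodotoxin rules out stray sodium spikes, and calcium-free saline largely removes influx through the mutant channels.

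What those conditions cannot remove is the terminal's history. The mutant neurons have developed with overactive calcium channels, which may have altered internal stores and their release. Store calcium could trigger several vesicles almost simultaneously with none in the bath. If single vesicles still gave 0.7 mV, an average of about 1.6 per spontaneous event would explain the whole result, with evoked vesicle number unchanged. Larger vesicles or more sensitive receptors remain possible, and the means cannot distinguish these explanations.

Our amplitude distributions will help: an unchanged main peak with a heavy tail would suggest compound events, whereas a shift of the whole distribution would suggest larger quanta. Peaks blur in this large muscle, though, so we need an estimate independent of miniatures. At calcium low enough to produce frequent failures, the natural logarithm of trials over failures estimates quantal content, assuming roughly Poisson release. Dividing the mean response, including failures, by that number gives the evoked quantal size.

We should hold the apparent 39% reduction out of the model, because there is a substantial, unproven risk that mutant miniatures contain several vesicles. We will measure evoked quantal size by low-calcium failure analysis in both genotypes, check it against the main peak of the miniature distributions, and divide the corrected 0.4 mM responses by that size to finalise the counts.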